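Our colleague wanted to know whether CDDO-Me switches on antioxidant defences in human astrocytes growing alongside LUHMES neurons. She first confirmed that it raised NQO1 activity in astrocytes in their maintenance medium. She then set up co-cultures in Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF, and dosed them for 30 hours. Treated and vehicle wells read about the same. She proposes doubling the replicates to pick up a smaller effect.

Fold induction depends on how much room the vehicle baseline leaves. Advanced DMEM/F12 medium can raise astrocytic Nrf2 activity even without neurons, cAMP or GDNF, leaving Keap1-directed drugs at roughly 1-fold. Replicates cannot fix that. She should first plate astrocytes alone in maintenance medium, her current medium and Neurobasal/B-27, each with vehicle or 10 nM CDDO-Me for 30 hours. She should choose a neuronal medium whose vehicle reading stays near the maintenance value and whose induction survives. Evidence for Neurobasal/B-27 covers only astrocytes alone, so she must confirm induction and neuronal differentiation in co-culture.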